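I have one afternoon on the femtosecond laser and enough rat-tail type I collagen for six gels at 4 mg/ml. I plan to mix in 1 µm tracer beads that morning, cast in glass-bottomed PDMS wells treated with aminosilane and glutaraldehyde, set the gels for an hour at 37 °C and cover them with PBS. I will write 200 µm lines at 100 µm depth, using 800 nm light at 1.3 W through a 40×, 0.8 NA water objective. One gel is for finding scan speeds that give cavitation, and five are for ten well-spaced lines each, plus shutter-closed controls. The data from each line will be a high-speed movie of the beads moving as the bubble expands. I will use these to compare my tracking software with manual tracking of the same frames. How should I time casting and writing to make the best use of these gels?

Gels cast together in the morning will differ in age by a few hours when I write in them. At 4 mg/ml, most of the collagen should have assembled after an hour at 37 °C, though some may still be joining fibrils or diffusing into the PBS. That could shift the stiffness and bubble size a little over the afternoon. It would matter if I were measuring mechanics, but the software and I will be tracking identical frames, so a slightly different gel just gives us both a slightly different test.

Could the beads settle out before the network traps them, leaving too few at 100 µm? Assuming ordinary polystyrene, single 1 µm beads sink only about two microns a minute in water, and much more slowly in viscous collagen that gels within minutes. Clumps would go first, which is no loss. Nor do I expect the gels to lift or dry while waiting, since they are anchored to the glass and covered with PBS.

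The beads nearest each line may blur, leave focus or disappear behind the bubble, so the ones I can follow will tend to be slower or farther out. That limits the comparison to motion that can be tracked by hand, which is the comparison I am after anyway, and no casting schedule would change it. Wide spacing should keep earlier damage out of each new field, and the shutter-closed movies will show drift and jitter.

The scarce thing is laser time. Fifty lines at two or three minutes each, including saving, would take around two hours. Staggered casting would interrupt that, and would make the scan speed found in the first gel no more transferable to the rest.

I am fairly sure the simple schedule is best. I will cast all six from one mix in the morning, set them for the hour and keep them under PBS. Then I will find the cavitation speeds in the first gel and work through the other five in turn, recording their controls as I go.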